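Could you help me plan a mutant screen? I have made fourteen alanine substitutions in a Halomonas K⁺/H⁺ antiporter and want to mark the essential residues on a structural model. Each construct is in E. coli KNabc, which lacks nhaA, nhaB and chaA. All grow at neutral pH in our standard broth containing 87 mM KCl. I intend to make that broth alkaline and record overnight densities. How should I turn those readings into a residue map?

A map from that broth could label essential residues as dispensable. Added potassium lets the host grow at pH 8.0 even when your protein is dead. Moving to pH 8.5 risks the reverse error, since cells with working transporters can fail there.

First make the growth calls trustworthy:

1. Leave out the KCl. Use 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES–Tris at pH 8.0, adding no NaCl, KOH or NaOH.
2. Preculture the mutants, wild type, empty vector and a Na⁺(Li⁺)-only antiporter strain at pH 7.0 without KCl. At OD600 1.0, inoculate at 1%.
3. Measure after 24 hours at 37 °C, since overnight may miss rescue.
4. Require universal growth at pH 7.0. At pH 8.0, wild type must grow and both negatives must fail. These conditions have had little testing, so that check matters.

Retest failing mutants with 87 mM KCl beside the empty vector, in case their affinity has merely dropped. Before marking a residue essential, check membrane expression and assay transport in everted vesicles.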